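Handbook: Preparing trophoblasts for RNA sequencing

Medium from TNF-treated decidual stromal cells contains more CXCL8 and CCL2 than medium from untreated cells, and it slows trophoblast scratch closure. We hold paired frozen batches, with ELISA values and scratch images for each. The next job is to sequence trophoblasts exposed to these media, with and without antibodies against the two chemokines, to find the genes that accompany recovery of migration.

Most people would start with saturating antibody. However, trophoblasts appear to need baseline CXCL8 and CCL2, so you could end up sequencing cells stalled by too little signal. Remove only the excess.

1. Rank batches by 1 − control/treated concentration. This untested guide estimates the fraction to block, but gives no dose.
2. Run scratches at 0 and 0.125 to 2 µg/mL in twofold steps, because the window can be narrow. Test the antibodies singly and together, since the pair may need less.
3. Repeat every dose in control medium to expose overshoot. Include IgG-matched isotypes in both media and a serum positive control.
4. Calculate rescue from percentage closure as (treated with antibody − treated with isotype)/(control with isotype − treated with isotype), because matching a suppressed control does not show recovery.
5. Sequence at the lowest dose approaching full rescue without slowing controls. First confirm it and its neighbors on independent batches, retitrating when chemokine levels differ.

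Evidence for the baseline requirement is thin, so check the response by adding graded recombinant chemokines to control medium.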